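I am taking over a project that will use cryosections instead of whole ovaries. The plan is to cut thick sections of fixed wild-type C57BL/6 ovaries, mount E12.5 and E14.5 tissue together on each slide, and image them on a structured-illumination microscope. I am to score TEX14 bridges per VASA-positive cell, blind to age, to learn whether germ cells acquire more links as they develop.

Shared slides and blinding will control staining variation and my expectations, but the markers themselves differ between these ages. About half of the RacGAP rings lack TEX14 at E12.5, whereas only about a tenth do at E14.5. I would faithfully record an increase with TEX14 that I would not see with RacGAP.

So RacGAP goes on every slide, with its own tally. Using it merely to confirm TEX14 rings would still cost me half the early count.

My sections must be thick enough for three optical planes 10 µm apart, taken from stacks with 0.5 µm steps. In those planes I will count germ cells, then the rings between them for each marker, handling patchy TEX14 the same way every time.

Sharper images of RacGAP-only rings will not tell me their fate. Perhaps they gain TEX14 later, or perhaps they are midbodies that soon disappear. My figure will give both counts per germ cell and the proportion of RacGAP rings with TEX14, and its legend will describe rings rather than linkage.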